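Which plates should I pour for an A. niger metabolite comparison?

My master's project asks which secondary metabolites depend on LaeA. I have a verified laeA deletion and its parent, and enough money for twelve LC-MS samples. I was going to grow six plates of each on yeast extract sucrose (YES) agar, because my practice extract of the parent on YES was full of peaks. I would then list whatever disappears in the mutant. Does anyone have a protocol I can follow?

Pour Czapek yeast autolysate (CYA) agar. On YES, the mutant goes on making asperrubrol, atromentin and JBIR86, although it needs LaeA for all three on CYA. Your list would omit them, and you could miss something like half of the affected compounds. Switching costs you only a couple of compounds in overall coverage. Extra YES replicates cannot help, because the mutant really is producing them.

1. For one liter, weigh out 30 g sucrose, 15 g agar, 5 g yeast extract, 3 g NaNO₃, 1 g K₂HPO₄, 0.5 g each of KCl and MgSO₄·7H₂O, 10 mg each of FeSO₄·7H₂O and ZnSO₄·7H₂O, and 5 mg CuSO₄·5H₂O. Autoclave and pour.
2. Grow both strains side by side for seven days at 25 °C without light.
3. Take three plugs per plate into a mixture of ethyl acetate, dichloromethane and methanol. Dry the extract, redissolve it in methanol and inject.
4. Compare areas for gains as well as losses. Aspernigrin A turns up on CYA when LaeA is gone, so don't search only the parent's peaks.
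5. Check your hits in an independent deletion or a complemented strain.
6. Measure the pH of the cultures. The mutant is a poor acidifier, and a repeat at controlled pH will test whether that explains a hit.

If more money appears, add liquid nitrate minimal medium, where BMS-192548 can rise enormously in the mutant. Keep CYA too, since you should expect atromentin and JBIR86 only on agar. YES is a useful extra for pyrophen and for seeing whether your strains show the bypass. That is worth checking, as this advice rests on one lineage and one harvest time.

Write up each medium separately. Call a compound missing from both strains untested, and if one you expected to lose persists, try a leaner medium before calling it independent.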